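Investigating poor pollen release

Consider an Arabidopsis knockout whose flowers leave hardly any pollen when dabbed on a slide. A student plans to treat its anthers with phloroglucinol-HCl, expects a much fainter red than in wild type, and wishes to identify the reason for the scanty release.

Faint colour does not establish that an anther stays shut. In cand1-3, barely stained anthers retain roughly normal lignin autofluorescence and open, but most of their pollen aborts. Other mutants therefore need direct inspection. Prepare toluidine blue sections of stages 11 to 13, judging opening at 13, and treat intact anthers with Alexander stain. Include wild type and at least three biological replicates. Diagnose abortion from green, collapsed grains, and reserve failed dehiscence for anthers that remain closed, treating it as the explanation on its own only when the enclosed pollen is purple and healthy.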